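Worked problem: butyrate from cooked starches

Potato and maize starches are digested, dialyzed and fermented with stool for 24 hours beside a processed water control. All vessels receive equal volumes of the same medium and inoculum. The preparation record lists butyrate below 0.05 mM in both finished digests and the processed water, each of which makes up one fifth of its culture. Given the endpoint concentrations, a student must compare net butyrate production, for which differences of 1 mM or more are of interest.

Subtract the control's mean endpoint from each starch's mean endpoint, and report the differences with their uncertainty across replicates.

This calculation misleads when a digest retains acid through dialysis and gives its cultures a head start. Here, each digest was assayed, and none could contribute more than 0.05 × 0.2 = 0.01 mM butyrate, far below the differences of interest. Butyrate from the shared medium and inoculum cancels. The cultures effectively began level, so the starch with the larger excess supported greater net production, provided the gap exceeds the experimental uncertainty.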